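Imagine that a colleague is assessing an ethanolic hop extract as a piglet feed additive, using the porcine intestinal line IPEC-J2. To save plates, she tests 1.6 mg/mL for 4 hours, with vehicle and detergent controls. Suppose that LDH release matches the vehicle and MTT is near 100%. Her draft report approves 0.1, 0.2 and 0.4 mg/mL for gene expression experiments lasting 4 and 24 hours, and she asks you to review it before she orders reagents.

The approval should wait, because it covers three doses and one exposure time that she has not examined. It assumes that less extract always means less damage. An ethanolic plant extract can break that rule on intestinal cells, giving background LDH at a high dose and substantial leakage at a fraction of it. Whether hops do so in pig cells is an open question that a dilution series will answer. Her MTT result cannot settle it, as leaking cultures can still give a strong signal after a few hours.

The revision should proceed as follows.

1. Prepare twofold dilutions in ethanol to give final doses from 0.025 to 1.6 mg/mL. This includes all three working doses. Add the same volume of each to phenol red-free medium.

2. Treat separate plates for 4 and 24 hours, since longer contact can bring damage down to lower doses. Each plate needs medium-only, vehicle and full-lysis controls.

3. Express LDH release as 100 × (treated − vehicle) / (lysis − vehicle), with a limit of 10% fixed beforehand.

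4. Add every dilution, and vehicle alone, to equal amounts of cell lysate. If the signal holds, the LDH curve is usable. If the extract lowers it, repeat the series with dye exclusion. Should this check be impossible, she should distrust any low reading above a damaging dose.

5. Estimate flavonoid precipitation by reading cell-free mixtures at 370 nm before and after a 4-minute low-speed spin. Percentage loss is 100 × (before − after) / before. Step 4 is needed even if nothing precipitates.

6. Inspect each curve from the bottom and stop at the first failure, disregarding any apparent recovery above it. If 0.025 mg/mL fails, add lower doses.

Her revised report should approve only tested doses below the first failure for each duration, and require LDH measurement in the wells harvested for RNA.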